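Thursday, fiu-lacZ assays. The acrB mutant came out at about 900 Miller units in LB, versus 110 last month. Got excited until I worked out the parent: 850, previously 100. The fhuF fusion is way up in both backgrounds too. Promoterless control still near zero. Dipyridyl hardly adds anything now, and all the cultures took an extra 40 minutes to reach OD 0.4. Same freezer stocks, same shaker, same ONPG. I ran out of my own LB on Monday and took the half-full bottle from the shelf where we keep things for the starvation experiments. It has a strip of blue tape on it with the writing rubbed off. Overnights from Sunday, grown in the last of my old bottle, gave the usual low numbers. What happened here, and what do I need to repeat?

The blue-taped LB almost certainly contains dipyridyl or is otherwise iron-depleted. That explains both Fur reporters rising, the slower growth and the lost dipyridyl response. The acrB/parent ratio is still about 1.1, so I have no evidence of a mutant effect.

1. I'll set the bottle aside, ask whose it is and make fresh LB.
2. I'll grow the parent fusion in both batches, with and without 100 µM fresh ferrous sulfate. High activity only in the borrowed LB, reversed by iron, confirms it. If fresh LB also reads high, I'll check the water and flasks.
3. I'll repeat everything grown in that bottle since Monday, using fresh overnights, with and without dipyridyl, expecting about 100 units untreated. Sunday's results stand.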